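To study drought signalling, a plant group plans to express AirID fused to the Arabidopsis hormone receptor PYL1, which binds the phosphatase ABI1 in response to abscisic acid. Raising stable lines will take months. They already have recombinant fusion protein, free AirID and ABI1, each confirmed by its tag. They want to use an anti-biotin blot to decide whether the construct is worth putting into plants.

Work backwards from the signal. A protein appears on this blot only if an enzyme has activated biotin and that protein has offered a reachable lysine. An unlabelled enzyme may therefore be perfectly active.

Free AirID is such a case, for reasons still unsettled. It yields no detectable self-band, so the enzyme-only check used for BioID and TurboID is uninformative. A bait fusion can become labelled, but that does not demonstrate transfer to a partner.

It follows that the group should score ABI1. Combine it with AirID–PYL1 and abscisic acid in buffer containing ATP and magnesium. After one hour at 26 °C, supply 500 nM biotin for three hours, then blot.

Labelling caused by binding should weaken when binding is removed. Accordingly, omit hormone, substitute free AirID, and replace ABI1 with a non-binder in separate tubes. Proceed if ABI1 labelling clearly exceeds these controls.

A blank could reflect either geometry or catalysis. Distinguish them using an AviTag substrate of a different size, where labelling above a no-enzyme control confirms catalysis.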